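One micromolar BAY 87-2243 shuts down respiration in some human cancer cells, yet mouse melanoma cells can need about twenty times more. The drug's binding site may differ between the species. What I take from this reading is that a working number carries hidden properties of whatever it was established on.

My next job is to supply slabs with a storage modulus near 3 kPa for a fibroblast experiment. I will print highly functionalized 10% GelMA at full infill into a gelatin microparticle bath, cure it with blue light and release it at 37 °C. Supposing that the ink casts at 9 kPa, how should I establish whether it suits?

My casting is the human cell line, and my print is the mouse line. Carrying the number across would make the slabs seem too stiff. A threefold allowance for dilution and pores would land neatly on target, and I would accept the ink wrongly.

The size of the gap is something the analogy cannot tell me. On limited evidence, these prints can be over 16-fold softer, probably because incorporated particles melt away. Dividing by 15–20, I should pencil in about 0.5 kPa. I will print three separate batches, remove the bath, and measure 8 mm punches beside castings at 37 °C. I will accept the ink only if the prints themselves approach 3 kPa.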